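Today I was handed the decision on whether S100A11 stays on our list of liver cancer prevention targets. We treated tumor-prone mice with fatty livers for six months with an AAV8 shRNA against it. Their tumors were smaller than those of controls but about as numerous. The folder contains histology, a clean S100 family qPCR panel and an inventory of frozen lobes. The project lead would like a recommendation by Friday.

Dropping the target would assume that the flat tumor count reflects S100A11 loss alone. I cannot assume that yet. Months of this knockdown can partly deplete S100A10 protein, which a transcript panel or quick cell experiment would miss. Since S100A10 loss promotes tumors in fatty liver, it could be canceling real protection.

So I need the frozen lobes first. I will blot both proteins with paralog-specific antibodies in about eight livers per group, normalize to loading, and express the values relative to control vector alongside the mRNA. That also tells me whether the knockdown has faded.

If S100A10 is down, I will request an S100A10-only knockdown group with similar depletion, plus a group in which it is restored during S100A11 knockdown. I will score tumor number and volume separately. I also need collagen and fat measurements, because S100A10 loss could inflate a fibrosis benefit, and labs conflict over its effect on steatosis. Our own mice must settle that direction.

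Masking is still a hypothesis, and the depletion may not occur in our model. For Friday, I will recommend keeping the target pending these checks.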